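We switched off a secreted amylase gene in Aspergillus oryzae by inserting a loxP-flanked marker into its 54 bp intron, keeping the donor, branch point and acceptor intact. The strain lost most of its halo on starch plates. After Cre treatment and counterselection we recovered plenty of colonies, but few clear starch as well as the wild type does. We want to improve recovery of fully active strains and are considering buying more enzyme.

Calling these colonies failed excisions may blame Cre for a problem with the insertion site. Excision leaves a 34 bp loxP plus cloning remnants. In such a short intron, this scar can substantially reduce gene function despite intact splice signals, possibly because its inverted repeats form a hairpin.

**Check:** Run PCR with two flanking primers and one inside the cassette. A lone product of wild-type length plus the scar means clean excision. An additional cassette band suggests mixed nuclei. If clean excisants have small halos, more Cre will not help.

**Fix:** Rebuild with the homology arms meeting about 7 bp upstream of a well-supported start codon, deleting nothing. The full cassette can still silence the gene there, while the scar can be nearly harmless. Minimise remnants and orient the scar so that it adds no start codon.

**Confirm:** The evidence is narrow and results differ between labs. Plate several confirmed excisants beside the wild type and disrupted parent from equal inocula, and compare halo onset and size before setting a scoring threshold.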